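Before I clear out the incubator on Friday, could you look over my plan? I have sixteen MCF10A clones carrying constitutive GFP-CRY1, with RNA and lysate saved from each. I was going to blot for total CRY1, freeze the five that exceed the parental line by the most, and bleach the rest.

That ranking could send working clones into the bleach. CRY1 represses its own gene and its protective PER partners, so total protein can fall below parental despite high mRNA and stronger repression. Apply no abundance filter. Take every clone with full-length GFP-CRY1, however faint, into DBP qPCR against parental cells, using 2^(−ΔΔCt) and a nonglycolytic reference. Freeze those with reproducible repression beyond control variation, ideally with lower PER1 and PER2 and higher BMAL1. Evidence for the protein drop is limited, so look across independent clones without requiring it.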